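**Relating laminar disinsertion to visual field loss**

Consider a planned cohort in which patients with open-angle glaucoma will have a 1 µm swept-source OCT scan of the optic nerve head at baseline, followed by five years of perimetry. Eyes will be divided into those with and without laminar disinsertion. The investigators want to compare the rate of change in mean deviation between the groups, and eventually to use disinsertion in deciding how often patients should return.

The usual first move is to have two masked readers mark gaps that span several B-scans, discard vessel shadows, and pass the labels to the statistician. Yet both readers can agree on a gap that is not there. Conventional detection depends on polarization and can miss returning light, leaving a nearly vertical dark band beside the lamina. The band survives averaging and can appear en face. Eyes misclassified in this way enter the disinsertion group and can distort its estimated rate of field loss.

The labels must therefore be settled before any slopes are compared.

1. Use the conventional scans to find candidates. The artifact is uncommon, and most candidates will hold up.
2. At baseline, image each candidate with polarization-diversity OCT, which records two orthogonal channels. Balance their reference beam powers and acquire 512 × 256 A-scans over 6 × 6 mm.
3. From the complex signals E1 and E2, compute the polarization-dependent image, |E1 + E2|², and the polarization-independent image, |E1|² + |E2|².
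4. Identify the original gap in the dependent image, which resembles conventional OCT. Otherwise, a wrong slice could pass for a vanished gap.
5. Inspect the same coordinates in the independent image, on B-scans and en face. This is the deciding step. Filling in identifies an artifact, while persistence without a vessel shadow identifies a probable structural defect.
6. For any gap that cannot be tested, give the device name and write "Suspected laminar disinsertion; birefringence artifact not excluded."

Neither attenuation coefficients calculated from the conventional image nor agreement with another polarization-dependent scanner can replace step 5, since the band can remain in both.

Place an eye in the disinsertion group only if at least one gap persists. Assign eyes whose gaps all fill in to the comparison group, keep the remaining suspected eyes separate, and then fit the progression model.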